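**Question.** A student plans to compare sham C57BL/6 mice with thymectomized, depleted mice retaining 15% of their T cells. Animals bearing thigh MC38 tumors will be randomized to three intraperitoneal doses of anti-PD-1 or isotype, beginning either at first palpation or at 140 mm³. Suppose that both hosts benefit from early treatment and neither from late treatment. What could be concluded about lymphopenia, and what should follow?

**Model answer.** The design samples two extremes of difficulty. A test that everyone passes cannot rank the candidates, and neither can one that everyone fails. Differences in capacity appear where the stronger can succeed and the weaker cannot.

The early tumor is the easy test, for which the residual T cells apparently suffice. The late tumor is the impossible one, since even shams have no benefit to lose. Agreement at both sizes may look like double confirmation that lymphopenia is irrelevant, yet both results are compatible with a serious defect.

Anti-PD-1 alone can thus leave severe lymphopenia undetected. Resistance at 140 mm³ is not universal, as several laboratories see responses at such sizes, so the student should first pilot more starting volumes in both hosts, including others within 100–200 mm³.

If none distinguishes them, chemoradiotherapy may do so. At 100–150 mm³, all arms receive 12 Gy locally and one 4 mg/kg dose of cisplatin, followed on days 2, 5 and 8 by 10 mg/kg antibody or isotype. Shams can then benefit while severely lymphopenic mice do not. As this rests on little evidence, the student should confirm that chemoradiotherapy only delays growth in shams and that antibody adds to it, then formally test whether the benefit differs between hosts.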